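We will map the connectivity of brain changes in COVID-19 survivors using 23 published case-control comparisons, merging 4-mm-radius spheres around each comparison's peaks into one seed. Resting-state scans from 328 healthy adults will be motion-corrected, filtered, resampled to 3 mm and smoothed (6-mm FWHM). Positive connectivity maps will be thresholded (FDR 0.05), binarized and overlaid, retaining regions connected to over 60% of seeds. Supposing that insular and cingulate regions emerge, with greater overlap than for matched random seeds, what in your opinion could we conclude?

The insula and cingulate are well-connected hubs that many seed sets would reach, so exceeding matched random seeds is what makes this result informative.

Could the arbitrary 4 mm radius have shaped the network? It would have to change the seed time courses substantially. Each sphere holds roughly ten voxels, and 6 mm smoothing already makes those voxels share much of their signal with their neighbours. A somewhat smaller or larger sphere would therefore sample nearly the same fluctuations. Using 328 adults suppresses the remaining noise, and the matched random seeds share the radius. It might move the edges of the map, but is unlikely to change core regions connected to at least 14 of 23 seeds.

You could conclude that the scattered brain changes reported in COVID-19 survivors converge on a common functional network involving the insula and cingulate, more than expected by chance. This describes the normal connectivity of the affected sites, as measured in healthy adults.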